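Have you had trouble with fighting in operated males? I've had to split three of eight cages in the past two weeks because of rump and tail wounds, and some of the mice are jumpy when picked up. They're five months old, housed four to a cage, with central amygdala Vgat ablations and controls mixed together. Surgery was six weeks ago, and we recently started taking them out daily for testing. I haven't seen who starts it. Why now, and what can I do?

Fighting is common in group-housed males of this age, and my best bet is that daily testing has unsettled their hierarchies. Each mouse returns aroused and smelling different, which can provoke a fresh contest. Rump and tail wounds are typical of this, and being bitten could explain the jumpiness. The ablation may contribute, since the central amygdala influences defensive and social behavior, but the timing favors testing. Also check for recent changes in cage cleaning, food restriction or exposure to female odors.

1. Check every mouse today, parting the fur over the rump and inspecting the genitals, then repeat daily. Have the vet assess wounds and pain relief, urgently for deep or genital injuries or a hunched mouse.
2. Identify the aggressor by filming the 20 minutes after return and the start of the dark phase. He is often the only unwounded mouse. Remove him, keep compatible cagemates together, and don't reunite or remix separated males.
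3. Pause testing in affected cages until wounds heal. When you resume, put tested mice in individual holding cages, then return them together once everyone has finished. Add rest days if the design allows.
4. Use tunnel or cup handling, especially with sore tails. Clean equipment and change gloves between cages, and handle males before females.
5. At cage changes, transfer clean, dry nesting material but not soiled bedding. Provide extra nesting and scattered food, and remove single-entrance shelters that one mouse can guard.

To separate the causes, compare your wound dates with the testing schedule, and have someone else decode the aggressors' groups. Fights just after return implicate testing. Consistently ablated aggressors, or jumpiness in unwounded ablated mice, would suggest a phenotype, although three cages can't establish one. This ablation can also cause epilepsy by six weeks, and cage transfers may provoke seizures, so check your videos for head nodding, forelimb jerks or falls. If you see any, or unwounded ablated mice stay jumpy, tell the vet and record video and EEG during testing, since seizures could distort your scores.

If fighting continues, house the affected mice singly with nesting material and allow a week before retesting. Record wounds and housing for each mouse and keep housing balanced across groups where possible, because both defeat and isolation can alter your behavioral results.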